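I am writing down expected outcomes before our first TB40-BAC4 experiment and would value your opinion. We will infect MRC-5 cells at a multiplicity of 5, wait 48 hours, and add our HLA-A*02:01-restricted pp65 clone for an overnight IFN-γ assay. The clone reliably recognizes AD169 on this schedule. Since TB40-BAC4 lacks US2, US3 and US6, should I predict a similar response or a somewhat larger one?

Plan for a response that may be indistinguishable from uninfected wells, even with IFN-γ pretreatment. AD169 probably stays visible because it brings in so much pp65. With less antigen, the remaining US11 appears sufficient to prevent recognition at 48 hours. Measure undiluted supernatants alongside uninfected, peptide-loaded and AD169 controls, and verify infection.

Reports from other labs are mixed, and clinical-like strains can stimulate engineered pp65-specific cells cultured with targets from the start. Test your own setup with one stock, varying addition time, dose and effectors individually before committing to a prediction.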